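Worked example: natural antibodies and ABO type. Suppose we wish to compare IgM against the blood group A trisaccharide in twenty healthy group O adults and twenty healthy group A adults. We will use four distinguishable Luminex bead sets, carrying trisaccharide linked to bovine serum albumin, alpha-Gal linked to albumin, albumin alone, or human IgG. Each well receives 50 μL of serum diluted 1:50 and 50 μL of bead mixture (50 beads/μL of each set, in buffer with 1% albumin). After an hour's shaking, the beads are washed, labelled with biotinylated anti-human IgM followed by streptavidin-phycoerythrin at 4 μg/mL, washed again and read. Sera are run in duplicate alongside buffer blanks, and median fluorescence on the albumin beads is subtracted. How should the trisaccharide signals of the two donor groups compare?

I start from tolerance. Group O adults make anti-A, including plenty of IgM, whereas group A adults remove or silence B cells that strongly recognise their own A antigen. The trisaccharide lacks the inner sugar of the natural structure, however, so some group A sera may bind it without binding their own cells. That could produce appreciable signals and overlap, but erasing the difference would require these antibodies to swamp the conventional anti-A in group O, which seems unlikely.

Could the bead sets interfere with each other? Each well holds 2,500 beads per set and 1 μL of serum, containing roughly a microgram of total IgM. Alpha-Gal resembles the B antigen more than A, so its beads might capture some cross-reactive antibody, but they would have to remove most of the A-binding pool to matter. Their tiny surface makes that improbable. The IgG beads may bind rheumatoid factor, but that signal stays on their own bead set. Streptavidin-phycoerythrin at 4 μg/mL should be in ample excess, and washing removes free IgM and serum biotin before detection.

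I also wonder about the albumin, since people can have antibodies to bovine albumin, to its linker or to the bead surface. The soluble albumin should absorb much of the first kind, and subtracting the albumin beads removes much of the general background. Linker binding could remain, but it should not follow ABO type. A-like contaminants in the blocking albumin would have to be abundant to outcompete multivalent IgM binding to the beads, which I would not expect of purified material.

I therefore expect the group O donors to have clearly higher background-subtracted trisaccharide signals than the group A donors. Values will vary widely between people, and some group A sera may overlap the weaker group O sera, but sharing a well should not distort the group comparison.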